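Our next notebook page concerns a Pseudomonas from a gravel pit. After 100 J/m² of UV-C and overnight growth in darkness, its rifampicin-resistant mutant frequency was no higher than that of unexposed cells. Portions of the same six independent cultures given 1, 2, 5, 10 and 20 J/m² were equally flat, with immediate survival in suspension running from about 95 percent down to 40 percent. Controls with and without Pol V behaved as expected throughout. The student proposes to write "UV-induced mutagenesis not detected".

Is she entitled to say that? Think about when a negative misleads us. It happens when the only exposure is a large one, which may kill a sensitive strain so thoroughly that hardly any induced mutants remain. The culture grows back and nobody notices. That can happen even in a strain with several Pol V operons, so a result at 100 J/m² alone would have settled nothing.

But look at her other portions. They went down to 1 J/m², where nearly all the cells lived, and she measured that in the exposed liquid before regrowth. Wholesale killing cannot explain those flat results. The falling survival at larger doses also tells us that UV reached the cells, while the controls show that the assay could reveal induction.

So she goes ahead. She divides the median mutant frequency at each dose by the unexposed median, tabulates those ratios with survival and her corrected rank tests, and writes "not detected" for the range tested. No repeat is needed. Which polymerase genes the isolate carries remains a separate, genetic question.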